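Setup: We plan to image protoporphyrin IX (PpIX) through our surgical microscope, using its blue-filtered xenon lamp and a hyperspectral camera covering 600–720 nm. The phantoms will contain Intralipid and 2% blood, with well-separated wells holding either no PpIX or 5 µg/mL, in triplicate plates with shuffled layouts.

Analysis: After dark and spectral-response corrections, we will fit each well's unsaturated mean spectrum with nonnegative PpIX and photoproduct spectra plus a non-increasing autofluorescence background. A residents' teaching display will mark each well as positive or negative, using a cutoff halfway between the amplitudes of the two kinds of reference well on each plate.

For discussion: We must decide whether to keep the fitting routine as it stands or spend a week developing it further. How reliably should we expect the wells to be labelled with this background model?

Blood makes our background assumption doubtful. Haemoglobin absorbs much more at 600 nm than at 650 nm, so the autofluorescence that escapes a well can rise across the first part of our range even if the underlying emission falls. Any far-red light leaking through the xenon lamp's filter could add to that rise. A non-increasing curve cannot follow it, and the fit may assign some of the difference to PpIX or photoproduct, giving blank wells a small positive amplitude.

That would matter if we were estimating trace concentrations or calling anything above zero positive. But we are separating zero from 5 µg/mL, which should give a strong, distinctive peak near 635 nm even with 2% blood. All wells share the same blood and Intralipid, so the error should be similar in the blanks and their references, and our halfway cutoff moves with it. To be mislabelled, a well would have to depart from its own reference by half the full separation.

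We might also see less signal than the nominal concentration suggests. PpIX partly aggregates in water, and the light we collect comes mainly from monomers associated with lipid or protein, close to the surface where blue light penetrates. Some of those will bleach during imaging. However, our positive references are subject to the same losses, and we already fit the photoproduct. These effects would undermine an absolute concentration, but are unlikely to make one positive well half as bright as another on the same plate.

The remaining routes to a wrong label look well covered. Separated wells limit spillover, unsaturated spectra preserve the peak, and shuffled layouts across three plates should expose any serious effect of uneven illumination.

We should therefore expect all or virtually all wells to be labelled correctly, and we can be quite confident of that for these phantoms. A more flexible background might improve the residuals, but is very unlikely to change what the residents see. We should keep the routine as it stands and go ahead.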